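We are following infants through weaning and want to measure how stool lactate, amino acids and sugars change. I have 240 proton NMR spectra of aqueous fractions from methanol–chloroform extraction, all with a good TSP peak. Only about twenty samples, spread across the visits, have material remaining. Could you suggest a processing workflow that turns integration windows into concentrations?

Small metabolites give narrow lines, whereas leftover macromolecules give signal that varies slowly across the spectrum. The lowest point near a peak therefore estimates the background beneath it. Direct integration includes that background, and if weaning changes it, metabolites will seem to change too. Good TSP does not exclude this.

Look for separating baselines at 1–5 ppm in an equally scaled overlay. If you find them, make benchmarks from your remaining samples. Give 3 kDa filters ten rinses, centrifuge the extracts through them (4 °C, 14,000 × g, 30 minutes), and acquire spectra.

Next, divide 175 Hz by your point spacing in Hz to get n. Lower each point of every phased, unfiltered spectrum by the smallest original value within n points on either side. Remove the remaining offset using the mean of the empty first sixteenth. Repeat with other widths, adopt the closest match to the benchmarks for all visits, and integrate well clear of water.

That starting width is not established for infants. Check that trends persist at adjacent widths and in the benchmarks, and verify key compounds, especially sugars, by standard addition.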